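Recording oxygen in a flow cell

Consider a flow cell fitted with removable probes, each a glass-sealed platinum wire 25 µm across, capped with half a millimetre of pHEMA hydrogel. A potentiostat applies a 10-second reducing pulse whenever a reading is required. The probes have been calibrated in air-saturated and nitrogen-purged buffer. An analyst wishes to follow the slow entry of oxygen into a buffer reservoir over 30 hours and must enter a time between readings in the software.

Most analysts would estimate how long diffusion takes to replace the oxygen consumed by a pulse, then settle on a few minutes. Replenishment, however, does not guarantee a stable response. On platinum under thick pHEMA, repeated pulses can raise the current magnitude, which looks just like oxygen entering the reservoir. Readings a couple of minutes apart can add more than half to the signal in a day, while hourly readings add a few percent. The cause is unsettled.

The quantity to control is therefore the total number of pulses. Proportionality between drift and pulse count rests on limited evidence, and the gain must be measured for each probe design and pulse setting.

1. Choose the acceptable percentage drift, E, and the duration, T, in minutes.

2. Place two groups of at least three probes in protein-free buffer at constant oxygen and temperature. Pulse one hourly and the other at the desired interval, for the full duration.

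3. Average the last 5 seconds of each pulse and regress the magnitude against time in minutes.

4. Calculate the percentage gain per pulse as k = 100 × slope × interval / initial magnitude. Agreement between groups supports counting pulses.

5. Set the interval to at least kT/E. If k were 0.1, a 4% allowance over 1,800 minutes would require 45 minutes, or 40 pulses in all.

6. Lengthen the interval if drift or disagreement between probes remains excessive. A common correction works poorly because frequently pulsed probes diverge.

7. Compare air-saturated readings before and after the real run. An increase points to pulsing and a decrease to fouling. The two can mask each other, so test any protein-containing sample separately with sparse pulses and a buffer control.

Little information is lost by reading slowly, since such thick coatings take tens of minutes to respond. Briefer events require a faster membrane.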